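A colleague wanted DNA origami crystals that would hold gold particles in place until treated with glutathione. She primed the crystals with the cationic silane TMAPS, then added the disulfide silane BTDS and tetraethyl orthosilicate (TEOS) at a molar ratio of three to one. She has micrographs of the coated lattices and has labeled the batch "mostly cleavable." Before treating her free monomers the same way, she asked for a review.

TEOS can decide how a coating behaves even when it is the minor ingredient. It probably forms a permanent network before much of the bulkier BTDS is incorporated. Her crystals may therefore stay intact in glutathione, and their appearance cannot justify the label. She should remake them with no TEOS, using a generous dose of BTDS to offset its slow growth.

For 40 µL of crystals at 30 nM monomers, she should add 0.75 µL of TMAPS diluted 1:9 in methanol and shake for 30 minutes at 4°C. She should then add about 1.9 µL of undiluted BTDS, warm stepwise to room temperature over about eight hours, and shake overnight.

For free monomers at 50 nM, moles of silane equal origami concentration × volume × nucleobases per origami × molar excess. She needs a sixfold excess of TMAPS, followed by a 125-fold excess of undiluted BTDS and four days of rotation. The several hours that suit TEOS will not give protection.

Next, she should incubate portions with and without fresh 10 mM glutathione for three hours and wash them. Both then go into magnesium-free Tris-acetate-EDTA for at least three hours, beside bare and TEOS-coated controls. Electron microscopy, or a gel for the monomers, should show that only bare and reduced BTDS samples fall apart. The buffer challenge matters because reduction can end protection while leaving much of the silica behind. If unreduced BTDS samples also collapse, she should increase dose and time.

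The evidence against blends is narrow, the kinetic explanation is inferred, and results differ among laboratories. She should put her existing batch through the same test before deciding what to call it.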